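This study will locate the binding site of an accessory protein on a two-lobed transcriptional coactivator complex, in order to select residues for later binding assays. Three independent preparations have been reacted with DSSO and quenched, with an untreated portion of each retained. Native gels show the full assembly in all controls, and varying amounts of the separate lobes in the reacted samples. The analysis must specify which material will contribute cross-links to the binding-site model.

Inclusion will depend on size-exclusion chromatography, because DSSO-modified lobes may separate during electrophoresis despite remaining associated in solution. Gel-based exclusion could therefore waste valid replicates. As evidence for this behavior is limited, every preparation will be compared with its untreated portion at similar concentration in physiological buffer, on a column resolving lobes, intact complex and larger species. Well-resolved fractions matching the control peak will be digested, and only insufficient recovery will exclude a preparation. Scarce links between lobes will not count as reaction failure, since their contact may be small or lack lysines.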